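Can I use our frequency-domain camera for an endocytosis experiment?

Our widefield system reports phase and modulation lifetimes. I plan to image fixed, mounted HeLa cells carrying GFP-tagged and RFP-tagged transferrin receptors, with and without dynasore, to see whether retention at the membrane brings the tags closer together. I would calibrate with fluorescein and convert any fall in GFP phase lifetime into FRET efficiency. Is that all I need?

You also need to establish whose light you are timing. Fluorescein calibrates the instrument, but the measured phase combines everything that passes the emission filter.

Dynasore is known to cause trouble in fixed, Mowiol-mounted MTLn3E cells with eGFP- and TagRFP-tagged CXCR4. Treatment produces a green and red haze and leaves the apparent donor lifetime at around a third of its usual value, which looks like enormous FRET. Your cells and camera differ, so take this as grounds for testing your own preparation.

For any inhibitor, make drug and vehicle versions of three samples: no cells, untransfected HeLa cells and GFP-only cells. Measure lifetimes and raw brightness in both colours before fixing, complete the protocol, and measure again once mounted. Extra brightness or a shorter GFP-only lifetime counts as a failure. Look between the cells before applying any mask, too. Additional washes count as a cure only when the GFP-only lifetime returns to the vehicle value.

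I would build this experiment around dominant-negative dynamin, verify that transferrin uptake stops, and leave dynasore out.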